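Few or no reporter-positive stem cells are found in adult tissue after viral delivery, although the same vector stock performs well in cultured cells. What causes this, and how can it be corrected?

The likeliest cause is quiescence, since cultured cells divide and many adult stem cells rarely do. MLV vectors require mitosis, and RCAS works much better in cycling cells. Switch to a lentiviral vector, or deliver two to three days after an injury or growth stimulus if activation is acceptable. Even lentivirus is less efficient in deeply quiescent cells.

Next comes poor access, because virus is diluted, cleared from blood and blocked by basal lamina. Inject concentrated stock locally, aiming for at least 10^8 infectious units/mL for retroviral or lentiviral vectors. The cells may also lack the receptor, so check it on freshly isolated cells, then change the envelope or capsid, or improve Cre induction for conditional TVA.

Finally, transduced cells may go undetected. CMV and viral LTR promoters are often silenced, making EF1a or PGK safer choices, and antibody staining can recover weak fluorescence.

To separate these, inject resting and stimulated tissue locally, then examine both at five days and three weeks. Labeling only after stimulation favors quiescence, while labeling confined to the needle track suggests access. Integrated vector without reporter in sorted stem cells indicates an expression problem, and early labeling that disappears suggests silencing, immune clearance or differentiation.

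For TVA-expressing satellite cells in mouse muscle that must stay uninjured, concentrated RCAS by tail vein on three consecutive days may label enough to score, since it depends less strictly on mitosis than MLV does. Success varies between labs, so check the labeled fraction in a pilot.

If delivery stays poor, use an inducible Cre reporter, or transduce isolated cells and transplant them.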